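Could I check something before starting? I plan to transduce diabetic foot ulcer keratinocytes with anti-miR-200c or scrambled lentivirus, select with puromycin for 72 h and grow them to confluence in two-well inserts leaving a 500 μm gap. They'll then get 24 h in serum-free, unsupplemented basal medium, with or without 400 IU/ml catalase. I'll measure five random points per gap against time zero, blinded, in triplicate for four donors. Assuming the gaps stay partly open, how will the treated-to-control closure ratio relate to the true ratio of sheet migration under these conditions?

Let's start with what can fill the gap. The sheets advance by crawling and spreading, but division can also feed cells forward. Since miR-200c and peroxide can both influence growth, we should ask whether anti-miR-200c or catalase could change closure by changing cell number.

For that to matter, we need a substantial amount of division within 24 h, and it has to differ between arms. Here we have confluent, contact-inhibited keratinocytes from chronic ulcers, in medium with no serum, EGF or pituitary extract. Some cells already committed to the cycle will finish dividing, and autocrine signals may recruit a few more near the edge, but these are poor conditions for growth. Suppose, as a rough estimate, that cell number rises by 10% and a treatment changes that gain by half. The arms then differ in cell number by about 5%. Only part of that becomes edge advance, because extra cells well behind the front mostly pack more tightly. That could blur a very small effect, but producing something like a 1.5-fold difference would take far more growth than this medium is likely to support.

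We might also wonder whether growth differences before the assay leave the arms with different starting gaps. However, both vectors go through the same selection, every culture starts confluent, and the insert sets the gap. Measuring against time zero takes care of the remaining variation in width. Because the gaps stay partly open, the faster arm also never hits a ceiling that would compress the ratio.

So we should expect the treated-to-control closure ratio to track the true ratio of sheet migration closely, with division probably contributing a few percent at most. We can calculate it from the distance closed, meaning initial minus final width, within each donor, and run the assay as planned without adding a mitotic blocker.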